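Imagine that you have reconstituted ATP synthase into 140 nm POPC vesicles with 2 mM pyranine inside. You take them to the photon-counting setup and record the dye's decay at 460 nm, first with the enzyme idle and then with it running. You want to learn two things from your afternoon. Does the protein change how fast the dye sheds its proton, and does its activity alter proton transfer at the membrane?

Encapsulation alone can roughly halve pyranine's transfer rate, from about 9 ns⁻¹ to about 5. You might expect such a soluble dye to ignore the walls, but lipid greatly outnumbers it in there, and the two probably interact. If water is your reference, you will blame the protein for that slowdown.

So make your baseline dye-loaded vesicles without protein. Run every sample through a gel-filtration column just before measuring, or outside dye will swamp the signal and everything will resemble water. Fit the first part of the decay, allowing for the instrument response, and let the rate move freely from 5 ns⁻¹. That number is not firmly established, so measure free dye in the same buffer and see the gap for yourselves.

Now, does a slowed dye answer your second question? It does not. Trapped pyranine can stay unchanged while the working enzyme speeds up transfer at the surface severalfold. To see that, you need a derivative anchored to a lipid, measured with the enzyme off and on.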